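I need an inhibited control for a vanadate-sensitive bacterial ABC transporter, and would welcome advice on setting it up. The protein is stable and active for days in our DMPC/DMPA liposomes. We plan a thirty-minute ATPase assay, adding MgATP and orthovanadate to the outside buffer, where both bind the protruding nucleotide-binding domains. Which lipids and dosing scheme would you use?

Most people would worry about the protein dying in synthetic lipids, but days of stability amply cover your assay.

A subtler issue with embedded targets is that their surroundings can keep a reagent away and make them look unresponsive. An insect gland's wall, for instance, can exclude dye so that a full cavity appears empty. Inhibitors that travel through the bilayer can likewise need about thirtyfold higher doses in DMPC/DMPA than in POPE/POPG, possibly from poor penetration.

That requires lipid on the inhibitor's route, however. Vanadate arrives from water, and any site that your ATP can reach is open to it too.

Keep your usual liposomes. Add a conventional dose, about 1 mM orthovanadate, with the MgATP, allow a few minutes for trapping, and measure the rate beside an untreated sample.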